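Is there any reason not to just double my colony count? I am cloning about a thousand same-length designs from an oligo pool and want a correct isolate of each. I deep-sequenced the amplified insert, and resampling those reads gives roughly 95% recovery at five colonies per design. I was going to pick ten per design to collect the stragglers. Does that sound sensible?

Doubling helps only if the stragglers are reasonably common on your plates, which insert reads cannot tell you. Cloning can change abundances much more than PCR does, even among same-length inserts. If a design falls to one colony in a million, 10,000 picks have only about a 1% chance of finding it.

Measure the transformants first. Set aside plates for picking, harvest others from the same transformation carrying far more colonies than you intend to pick, and sequence that plasmid DNA with minimal PCR. This gives each design's frequency, p. From a few dozen individual clones, estimate the pure, readable fraction, u, and the sequence-perfect fraction, q.

Now plot the average of 1 − (1 − u·p·q)^N against the pick count N, keeping absent designs as zeros. Choose the N that meets your goal. If the curve stalls short of it, spend the money on fresh cloning or a small replacement pool.

Meanwhile, be prepared to get only about half. That is a cautious allowance from sparse evidence, and your plates may show much better.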